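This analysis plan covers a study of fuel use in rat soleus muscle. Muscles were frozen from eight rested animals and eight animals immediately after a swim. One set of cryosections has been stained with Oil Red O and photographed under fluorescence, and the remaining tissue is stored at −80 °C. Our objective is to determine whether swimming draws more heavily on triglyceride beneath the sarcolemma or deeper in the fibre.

All regional conclusions will rest on new sections stained with BODIPY 493/503. Oil Red O can exaggerate the peripheral share of lipid and conceal central depletion, so analysing the existing photographs could produce a significant but false regional preference. They will support whole-fibre comparisons only, which are less affected.

Rested and exercised samples will share slides. After fixation and labelling for laminin and fibre type, sections will receive BODIPY for 20 minutes in darkness. Imaging will follow within about a day, with 488 nm excitation and a reported emission window.

We will initially measure 13 fibres per type per muscle. Content will be 100 × stained area / region area at uniform thresholds, reported alongside droplet size and density. The primary test will be the region-by-group interaction, with animals as replicates, using both 2 µm and 5 µm peripheral bands.

Evidence for this bias is limited and comes from human muscle, so we will compare the dyes on adjacent rat sections. Because BODIPY may also be imperfect, any regional preference will remain provisional pending electron microscopy.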